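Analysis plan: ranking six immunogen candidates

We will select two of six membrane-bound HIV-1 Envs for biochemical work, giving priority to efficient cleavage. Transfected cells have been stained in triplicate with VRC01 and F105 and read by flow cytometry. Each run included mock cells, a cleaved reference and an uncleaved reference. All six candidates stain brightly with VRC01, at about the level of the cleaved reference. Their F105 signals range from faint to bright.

We will rank candidates by the usual VRC01/F105 ratio. That ratio misleads when shielding of the CD4 binding site pushes both signals toward background, making a cleaved Env look poor. Here every candidate binds VRC01 strongly, so the site is accessible and no restaining with another expression marker is needed.

We will subtract mock fluorescence, divide VRC01 by F105, and compare each value with the two references. Candidates whose F105 signal is indistinguishable from mock will share the top rank. The best two will proceed to confirmation of cleavage by blot.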